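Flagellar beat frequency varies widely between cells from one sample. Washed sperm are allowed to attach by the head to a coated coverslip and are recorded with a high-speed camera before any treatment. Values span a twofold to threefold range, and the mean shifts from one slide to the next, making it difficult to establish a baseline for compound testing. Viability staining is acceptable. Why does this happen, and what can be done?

Much of that spread is probably real, because sperm differ in maturity and signaling state, and viability stains only report membrane integrity. Attachment adds more, since a rigidly stuck head, a pivoting head and a tethered midpiece give different beats.

Shifts between slides point to handling, with temperature the likeliest cause. Prewarm everything, heat any immersion objective and measure in the chamber itself. Next comes the medium, since bicarbonate can double or triple beat frequency within about a minute in some species. Use HEPES-buffered medium with controlled bicarbonate, omitting it for a resting baseline, and standardize time since washing. Also keep coating, chamber depth and settling time constant, and prevent evaporation.

To separate these, follow ten cells for 15 minutes. Collective drift suggests temperature or medium, while stable individual differences indicate biology or attachment. Record for two seconds or more at 200 to 500 frames per second, and check a few kymographs, because exactly twofold differences can mean the software has picked a harmonic.

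For compound testing, make each cell its own control. Select cells with similar attachment and freely beating tails, record, gently perfuse the compound and record again, with a matching vehicle run. Analyze the ratios for 15 to 20 cells per condition from at least three males, treating the male as the replicate. If perfusion isn't possible, alternate treated and control slides.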